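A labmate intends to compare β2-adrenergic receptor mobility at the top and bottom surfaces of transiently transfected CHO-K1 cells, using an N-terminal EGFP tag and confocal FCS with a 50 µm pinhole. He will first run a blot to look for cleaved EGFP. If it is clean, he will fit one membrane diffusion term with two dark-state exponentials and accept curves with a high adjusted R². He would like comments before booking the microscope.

Replace the slower dark-state exponential with a fast 3D diffusion term. At both surfaces of these cells, this receptor gives a decay near 1 ms that comes from diffusion in the cell interior. It carries about a fifth to a third of the diffusion amplitude, and it is present even when the blot is clean. The revised plan should run as follows.

First, use a reference dye to calibrate the lateral focal radius w and the axial-to-lateral ratio s at each pinhole setting.

Second, fit every curve with

G(τ) = (1/N) · [1 − T + T·exp(−τ/τT)] · [(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞.

N denotes the apparent particle number, f the fast amplitude fraction, T the dark fraction, and G∞ the offset. Sensible starting values are 5 µs for τT, 1 ms for τfast and 100 ms for τslow. The remaining exponential belongs there, because the microsecond decay really is photophysics.

Third, accept fits on their weighted residuals. Adjusted R² will look almost equally good for his model and this one, but the extra blinking term leaves strong deviations that the second diffusion term removes.

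Fourth, remeasure a few cells with a 100 µm pinhole without touching the laser power. Both diffusion times should get longer. He would be justified in returning to blinking only if the fast time held still while the slow time increased.

Fifth, move the focus toward the cytoplasm, upward from the bottom membrane or downward from the top. He should see f go from around 0.2 to around 0.4 while the diffusion coefficients hold steady.

Finally, once those checks pass, he should describe the component as fast intracellular diffusion. It may well be receptor on internal membranes, but its identity is unsettled, and a difference in f between surfaces would not demonstrate a difference in trafficking. He should book the session and compare the two surfaces using D = w²/(4τslow).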